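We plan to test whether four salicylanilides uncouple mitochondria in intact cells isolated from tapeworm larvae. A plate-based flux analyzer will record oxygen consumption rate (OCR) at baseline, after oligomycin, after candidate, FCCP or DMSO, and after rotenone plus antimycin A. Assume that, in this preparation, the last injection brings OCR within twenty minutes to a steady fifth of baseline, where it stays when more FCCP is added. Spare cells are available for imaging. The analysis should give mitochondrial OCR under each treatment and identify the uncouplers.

Residual OCR counts as non-mitochondrial only if the inhibitors have blocked respiration. In intact larval tapeworm cells, rotenone plus antimycin A can leave OCR unchanged while the mitochondria still respire, and subtraction then erases real respiration. That behavior is unexplained and thinly documented, being known only in unpermeabilized germinal layer cells of one *Echinococcus multilocularis* strain.

In our preparation, the inhibitors lower OCR to a plateau that FCCP cannot raise. This demonstrates the block, so the standard analysis applies.

1. We will keep the inhibitor dose that produces the plateau and take residual readings from twenty minutes onward. Cell-free wells on each plate will establish the background.
2. For each well, we will average the plateau readings to obtain non-mitochondrial OCR.
3. We will subtract that value from the well's earlier rates. Basal mitochondrial OCR is baseline minus plateau, leak respiration is the oligomycin rate minus plateau, and stimulated mitochondrial OCR is the rate after the test injection minus plateau.
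4. We will compare the rise from leak to stimulated respiration with the same change in matched DMSO wells.
5. We will titrate each candidate separately, because similar peaks can hide different potencies. FCCP will span 0.05–1.6 µM.
6. We will expose spare cells to candidate, FCCP or matched DMSO for one hour, followed by 0.1 µM of the membrane potential dye TMRE for 30 minutes, both at 37 °C under nitrogen. Compounds will be tested at 10 µM and at the concentration used for OCR.
7. After three washes, we will image the cells and divide each aggregate's integrated fluorescence by its area.

We will report plateau-subtracted mitochondrial rates and classify a candidate as an uncoupler if it raises OCR and lowers TMRE fluorescence relative to DMSO at the same concentration.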